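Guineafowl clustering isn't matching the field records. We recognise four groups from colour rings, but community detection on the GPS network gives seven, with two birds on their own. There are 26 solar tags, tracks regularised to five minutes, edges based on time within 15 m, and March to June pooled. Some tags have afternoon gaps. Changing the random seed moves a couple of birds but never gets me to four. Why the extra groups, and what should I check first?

I'd first suspect uneven tag coverage, with real seasonal splitting close behind. If edges are total time within 15 m, birds with afternoon gaps look less social, and interpolating across those gaps can draw them away from their group. Your two loners may account for two of the three extra groups, leaving just one split to explain.

Start by plotting real fixes per bird by hour and date, especially for those two. Then rebuild the edges as the proportion of simultaneous observed fixes within 15 m, using hours when nearly all tags work. If the extra groups merge, coverage or interpolation was the cause. If your regularising smooths each bird separately, it may also nudge group-mates apart even without gaps, so compare each pair's raw and regularised rates over those same hours.

Next, build monthly networks. If March to June includes breeding at your site, groups may break into pairs and incubating hens will sit alone, which pooling blurs. A hen nesting under cover may also stop charging, so gaps can have a biological cause. Map the loners' tracks: one spot with short excursions suggests a nest, while no movement suggests a death or dropped tag. Shared night roosts and dated ring sightings are good checks on membership.

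If the split persists, try 30 and 50 m, since a foraging group can spread well beyond 15 m. Avoid tuning the seed or resolution until you get four. Subgroups that survive these checks are worth reporting as structure within your four field groups.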